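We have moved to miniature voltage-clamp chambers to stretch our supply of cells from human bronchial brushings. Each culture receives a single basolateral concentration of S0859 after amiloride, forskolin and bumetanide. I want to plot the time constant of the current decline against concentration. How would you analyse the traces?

S0859 first causes a small transient rise that distorts decay fits. It survives CFTR block and is inhibited by CaCCinh-A01, tentatively indicating calcium-activated chloride channels. Its dose dependence is unknown, so time it at each concentration in matched cultures pretreated with CFTRinh-172, then fit your exponentials after it ends. You could also suppress it with apical CaCCinh-A01, once you have verified that this removes the rise and spares CFTR current. Subtract the baseline-corrected blocked trace only if it regains baseline, since S0859 lowers current without CFTR in some preparations.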